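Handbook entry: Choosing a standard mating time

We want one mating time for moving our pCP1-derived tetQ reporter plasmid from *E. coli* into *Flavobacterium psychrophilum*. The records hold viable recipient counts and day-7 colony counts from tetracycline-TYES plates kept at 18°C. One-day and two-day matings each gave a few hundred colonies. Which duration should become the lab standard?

1. Choose neither yet. Recipients can form hundreds of colonies on tetracycline-TYES by days 6–7 without any plasmid, so these counts cannot rank transfer.
2. Replace the tetQ coding sequence with aac(6′)-aph(2″) and select on 10 µg/mL gentamicin, which should give real transconjugants in 3–4 days.
3. Repeat both durations beside matched plasmid-free donor matings. These must stay blank, since evidence across strains is thin.
4. Restreak colonies and extract plasmid to verify transfer.
5. Choose the duration by confirmed transconjugants per viable recipient, which excludes background.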